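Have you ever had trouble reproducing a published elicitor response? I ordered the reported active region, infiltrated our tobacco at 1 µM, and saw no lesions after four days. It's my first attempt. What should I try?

I don't do bench work myself, but this is a common problem, and many active peptides cause no lesions at 1 µM. First check that the published lesions came from a free peptide, in your species and cultivar. Some sequences kill when fused to a carrier but fail alone.

- Try 1, 10 and 50 µM from fresh, fully dissolved stock, with matching solvent controls.
- Use expanded leaves on four- to six-week-old plants at 22 to 25 °C, since heat can suppress cell death. Score for a week.
- Include the full-length protein or a known necrosis inducer on the same leaf.
- Check that your order matches any published terminal modifications or disulfides.

If only the full protein works, format may matter, so test the region fused to His-tagged maltose-binding protein at 1 µM, beside identically purified carrier. If neither protein nor peptide works, request the authors' seed. A luminol ROS assay can reveal recognition without lesions.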